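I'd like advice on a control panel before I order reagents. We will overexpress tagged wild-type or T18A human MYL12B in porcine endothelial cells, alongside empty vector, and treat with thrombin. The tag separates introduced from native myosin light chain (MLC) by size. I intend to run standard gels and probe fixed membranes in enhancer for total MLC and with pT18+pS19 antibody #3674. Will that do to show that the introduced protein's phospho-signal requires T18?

Yes, it will. This antibody misleads with S19A, where a lone T18 phosphate still produces a blot band. Your only mutant is T18A, and #3674 does not detect its remaining S19 phosphate, so the introduced band should disappear just as the label predicts.

Load equal protein, locate native MLC in the vector lane, and confirm comparable expression of the tagged constructs on the total-MLC blot. Go ahead with standard gels. If tagged wild type reacts and tagged T18A does not, conclude that the signal requires T18.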